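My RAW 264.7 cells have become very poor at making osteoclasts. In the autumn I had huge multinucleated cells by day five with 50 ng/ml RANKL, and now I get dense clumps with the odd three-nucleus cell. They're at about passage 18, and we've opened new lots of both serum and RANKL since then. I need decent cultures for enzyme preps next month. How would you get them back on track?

My best bet is that the cells have drifted, since RAW cells often lose the ability to fuse with passage, especially after overgrowth. Thaw your earliest vial now, keep it below about 80% confluence, and freeze plenty within two passages. Serum is the next suspect, then RANKL.

With a month to go, test them together in one 96-well plate. Compare early and current cells in the new serum and the old (or a borrowed lot that works), with 0, 50 and 100 ng/ml RANKL, including a proven lot if possible. Crowding alone can give those clumps, so seed at both 1,500 and 4,000 cells per well. Use alpha-MEM with 10% serum, replace medium and RANKL every two days, and stain for TRAP on day five.

If only the RANKL matters, check that the species and construct match your old one, and freeze single-use aliquots with carrier protein. If it's the serum, reserve a lot that works. If everything fails, test for mycoplasma and order fresh cells, or use mouse marrow macrophages with about 30 ng/ml M-CSF plus your usual RANKL.

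Scale up at the same cells per square centimetre, and harvest as soon as the giant cells are widespread, because they die within a day or two.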